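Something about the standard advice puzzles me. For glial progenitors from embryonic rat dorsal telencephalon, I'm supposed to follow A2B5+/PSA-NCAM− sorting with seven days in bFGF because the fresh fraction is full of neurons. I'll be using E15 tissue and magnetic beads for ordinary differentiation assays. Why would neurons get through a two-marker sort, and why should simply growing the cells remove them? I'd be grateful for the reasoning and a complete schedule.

They get through because they meet your selection criteria. A subset of neurons in rat dorsal telencephalon carries A2B5, so this is more than carryover of unlabeled cells, and cleaner column work won't solve it. Expect around three quarters of the fraction to stain for βIII-tubulin. Changing age is no escape either: in Sprague Dawley rats the overlap runs from E13 to E20, and E15 is already the best choice.

A week of culture brings neurons down to a level that staining cannot detect. They survive poorly in the bFGF medium, whereas using PDGF-AA instead preserves them. They also stick less well to the coating, though that comes from bench experience and not from an adhesion assay. Since neurons don't divide, being outgrown by progenitors may contribute as well. Which effect dominates is unsettled, but the procedure works regardless.

Here is the schedule.

1. Dissociate the E15 dorsal telencephalon and magnetically collect the A2B5+/PSA-NCAM− cells.
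2. Seed them on fibronectin/laminin in DMEM-F12 plus Bottenstein–Sato additives and 10 ng/mL bFGF.
3. Maintain them for seven days and passage twice. This is the step that turns a mainly neuronal mixture into a progenitor culture.
4. Stain an aliquot. Expect βIII-tubulin to be gone while A2B5, nestin and Sox2 remain. If you still see neurons, I would first try one more passage.
5. To test glial restriction, replate in bFGF for two days, then differentiate parallel cultures for six days. Use 2% FBS to obtain GFAP+ astrocytes. Use 1 ng/mL PDGF-AA with 49 nM T3 and 45 nM T4 to obtain GalC+ oligodendrocytes.
6. Give a third parallel culture 10 ng/mL NT-3 with 100 nM retinoic acid, where you should see no neurons. Include freshly isolated, unsorted cells as the positive control.

Reserve fifteen days from the sort, and start your differentiation assays on day nine with the twice-passaged, replated cells.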